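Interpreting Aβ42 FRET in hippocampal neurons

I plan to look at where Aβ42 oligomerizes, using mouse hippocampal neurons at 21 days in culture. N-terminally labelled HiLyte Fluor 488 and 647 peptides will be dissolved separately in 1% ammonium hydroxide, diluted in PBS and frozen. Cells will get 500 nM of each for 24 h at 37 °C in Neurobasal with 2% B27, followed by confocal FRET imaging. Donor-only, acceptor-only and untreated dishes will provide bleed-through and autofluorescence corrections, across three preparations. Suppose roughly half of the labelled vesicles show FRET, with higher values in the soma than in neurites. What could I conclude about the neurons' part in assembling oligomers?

FRET requires both labels within a few nanometres, so the question is where they first meet. Alkaline dissolution limits aggregation, and any aggregates formed in the separate frozen stocks would carry one colour and give no FRET themselves.

Mixed oligomers could next form in the medium and be taken up preferentially. To explain the result, they would have to supply much of the vesicular signal. Some may form at 1 μM total peptide over 24 hours, but B27's albumin binds Aβ and slows aggregation, while losses to plastic lower its concentration further. Uptake of a common preassembled pool also explains less readily why FRET varies with location.

After uptake, endosomes concentrate and acidify the peptide, strongly favouring assembly, and mature vesicles collect in the soma. Degradation may enrich resistant oligomers there, while released dye gives fluorescence without FRET, so negative vesicles need not contain intact monomers.

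The likeliest reading is that neurons promote oligomerization by concentrating Aβ42 in maturing endosomes and lysosomes. This does not establish where the first seeds formed, or that half the peptide is oligomeric. Little FRET in medium sampled at 24 hours, together with rising vesicular FRET after a short pulse and washout, would confirm intracellular assembly.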